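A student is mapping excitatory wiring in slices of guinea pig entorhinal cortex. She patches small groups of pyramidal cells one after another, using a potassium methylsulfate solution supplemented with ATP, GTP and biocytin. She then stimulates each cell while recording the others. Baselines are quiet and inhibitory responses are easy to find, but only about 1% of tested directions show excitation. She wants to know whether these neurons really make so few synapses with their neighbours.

Question 1. Why is her percentage not yet a measure of the wiring?

Answer. Her pipettes may have silenced connections before she tested them. Positive pressure expels internal solution, and its ATP and GTP may suppress transmission. In rat CA3, a circuit that is roughly 4–5% connected can appear to be 1% or less. Quiet baselines and healthy inhibition do not exclude this. The evidence is limited, the mechanism is unproven and the effect may not extend to her tissue, so she must test it and cannot borrow a correction factor.

Question 2. Which experiment matters most, and how is it analysed?

Answer. She should interleave standard and ATP/GTP-free solutions in separate slices, matched for age, temperature, subregion and cell spacing. Telling 1% from 4% takes around 500 directions per condition. She should limit pressure and repeated approaches, and monitor rundown without nucleotides. For each condition, p = connections / tested directions. She then calculates R = p(nucleotide-free) / p(standard), with intervals allowing for clustering by animal. An R clearly above one indicates masking, a narrow interval around one argues against it, and a wide interval settles nothing. Meanwhile, she should report only a detection rate, with her solution stated.

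Question 3. How can she corroborate the answer?

Answer. She should trace the filled cells. Contacts are not all synapses, but frequent axon-to-dendrite contacts in silent pairs argue against cut axons.

Where feasible, she should also image a sparsely expressed, soma-targeted voltage indicator at 1 kHz and room temperature. Sources and targets each need at least ten spontaneous spikes. She averages each target around the source's spikes, scales by the target's spike height, and accepts fast-rising, slowly decaying responses starting within about 2 ms. Noisy directions and those with cross-talk, common within 50 µm, leave both numerator and denominator. Responses must be absent in unconnected neighbours and abolished by AMPA receptor blockade. Weak connections will still be missed.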